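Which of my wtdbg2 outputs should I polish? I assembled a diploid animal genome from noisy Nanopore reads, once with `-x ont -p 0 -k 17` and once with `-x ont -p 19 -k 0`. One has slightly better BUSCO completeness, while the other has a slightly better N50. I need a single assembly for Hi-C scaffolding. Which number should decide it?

Hold on to both, because you may get a better assembly by combining them. Your first command uses ordinary k-mers and your second uses homopolymer-compressed ones. Even on identical reads, these can capture different genes and stop at different places. Picking by either number forfeits whatever is unique to the other run.

Open the full tables from matching BUSCO runs and extract the identifiers marked Complete or Duplicated. Pass each list through `sort -u`, then use `comm -13 better.ids weaker.ids`. This prints the genes you stand to rescue, though some won't transfer. Also make a dot plot and look for contigs reaching across the other assembly's breaks.

If there are no extra genes or joins, keep the more complete run. Otherwise, make it the query in quickmerge, with `-ml 10000` and `-l` at about the other run's N50.

This hasn't been widely tested, so judge the output against both inputs at the same level of polish. You want more complete genes and longer contigs, with believable size and little extra duplication. Then polish, purge haplotigs and correct misjoins using Hi-C.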